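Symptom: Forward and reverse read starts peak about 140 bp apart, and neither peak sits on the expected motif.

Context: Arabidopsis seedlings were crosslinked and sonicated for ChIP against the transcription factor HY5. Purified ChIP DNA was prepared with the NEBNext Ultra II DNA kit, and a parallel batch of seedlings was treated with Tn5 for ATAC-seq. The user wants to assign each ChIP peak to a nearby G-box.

Diagnosis: This offset is expected, and the library does not need to be remade.

Strand profiles become unreliable when sonicated chromatin is tagmented with Tn5 on the beads. That treatment can favor longer fragments and leave 5′ ends from both strands on both sides of a site, which blurs its position. In this experiment, Tn5 touched only the ATAC-seq material. The ChIP kit ligates adapters, so reads begin at the sonication breakpoints. Because those breakpoints flank the crosslink, forward starts collect to its left and reverse starts to its right.

Action: Continue with ordinary peak pairing.

1. Confirm the separation d by plotting each strand around strong, isolated motifs in 200 bp and 2 kb windows.
2. Move forward ends right and reverse ends left by d/2, which is 70 bp if d is 140 bp.
3. Smooth the combined signal and take its summit.
4. Choose an assignment tolerance from summit-to-motif distances and replicate agreement. Report G-boxes that lie closer together than this tolerance as unresolved.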